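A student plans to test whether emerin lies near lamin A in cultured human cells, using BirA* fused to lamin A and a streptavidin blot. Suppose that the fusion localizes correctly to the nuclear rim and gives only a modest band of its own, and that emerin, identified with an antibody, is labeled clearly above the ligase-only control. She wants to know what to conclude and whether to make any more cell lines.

**When would an experiment like this call for a second bait?**

It would when an expected partner is faint or missing, because a real neighbor can carry little signal. In centrosomes isolated from Dictyostelium, a CDK5RAP2 ligase fusion gives only a weak γ-tubulin band, whereas a γ-tubulin fusion labels CDK5RAP2 heavily and remains weak itself. A doubtful partner should therefore get a turn at carrying the ligase before anyone rejects it.

**Which fact decides the student's case?**

Emerin is clearly labeled above the control by a bait in the right place. Poor biotin acceptance, low abundance or exchange with a discarded pool could each conceal a neighbor, but none can create one. With emerin already detected, there is no missed signal to recover. The fusion's modest band is no objection either, since labeling emerin shows that it works.

**What should she report and do next?**

One direction is enough to support proximity. She should report that emerin lies near lamin A and continue with her existing line, without making an emerin fusion.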